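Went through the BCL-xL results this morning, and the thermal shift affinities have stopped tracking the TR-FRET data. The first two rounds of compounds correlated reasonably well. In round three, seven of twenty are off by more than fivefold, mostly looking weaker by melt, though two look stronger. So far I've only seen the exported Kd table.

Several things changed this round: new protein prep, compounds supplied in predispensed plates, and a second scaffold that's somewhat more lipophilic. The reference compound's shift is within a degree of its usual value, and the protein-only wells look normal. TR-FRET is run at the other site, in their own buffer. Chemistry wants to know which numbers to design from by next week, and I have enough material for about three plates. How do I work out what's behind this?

My best bet is that less compound is in solution than you think, through poor solubility of the new scaffold or poor recovery from the predispensed plates. The normal reference and protein-only wells make the prep unlikely, but the reference only vouches for the plates if it was predispensed too.

Before using any protein, get the raw curves and sort the seven outliers by scaffold and plate position. Clustering by scaffold suggests solubility or dye interference, while clustering by position or dispensed volume suggests delivery. Look for high starting fluorescence, broad transitions and shifts that level off early, and confirm that the fit used the same enthalpy and the correct protein concentration. The two stronger compounds may simply be miscalled curves. Ask the other site for their buffer recipe, compound source and separate donor and acceptor readings, since TR-FRET can be wrong too.

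On plate one, compare predispensed compound with fresh stock for three weak outliers, both strong ones and the reference. Six concentrations each leaves room on 96 wells for DMSO controls and compound-plus-dye blanks. If fresh stock restores agreement, it's delivery, so redissolve the spots in DMSO before adding buffer. Bright blanks mean dye interference, so drop the affected concentrations or use nanoDSF. Alongside, spin the top concentrations in buffer and measure the supernatants by HPLC, then fit only the soluble range.

Use plate two to compare your buffer with theirs, omitting detergent and BSA, which upset the dye. Those additives change the free concentration of lipophilic compounds, so ask the other site to vary them using your fresh stocks. Save plate three for repeating the outliers with the fix.

Tell chemistry to design from TR-FRET for now, provided its raw channels are clean, with the seven marked provisional. If a clean scaffold-specific offset survives, it may reflect different binding enthalpies, since melts measure affinity near Tm. In that case, rank within each scaffold and settle two or three representatives by SPR or ITC.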